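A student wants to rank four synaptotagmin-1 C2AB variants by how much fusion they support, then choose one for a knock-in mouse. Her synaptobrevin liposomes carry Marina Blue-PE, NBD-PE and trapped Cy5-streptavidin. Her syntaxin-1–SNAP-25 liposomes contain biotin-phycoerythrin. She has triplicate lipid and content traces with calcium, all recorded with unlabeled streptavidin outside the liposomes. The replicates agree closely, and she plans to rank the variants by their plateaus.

**1. Can she treat these plateaus as amounts of fusion?**

Not yet. With C2AB, both signals can be strong with her probe placement and much weaker when it is reversed. Dye transfer without fusion, or repeated fusion by a subset of liposomes, may be responsible, although neither is proven. Replicates repeat any such bias, and external streptavidin only guards against leakage.

**2. What should she do before ranking?**

She should make a second pair, putting both lipid dyes and Cy5-streptavidin in the syntaxin-1–SNAP-25 liposomes and biotin-phycoerythrin in the synaptobrevin liposomes. Corresponding batches must match in lipid concentration, protein incorporation, size and probe spectra. She should then run wild type and every variant with both pairs side by side, across independent preparations.

**3. How should the results guide her choice?**

She should report each orientation separately. Agreement, backed by content mixing and calibration, supports ranking by fusion. If the orientations differ beyond preparation variability, neither value nor their average measures the extent of fusion. A variant that stands out in only one orientation needs independent evidence before she commits to a mouse.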